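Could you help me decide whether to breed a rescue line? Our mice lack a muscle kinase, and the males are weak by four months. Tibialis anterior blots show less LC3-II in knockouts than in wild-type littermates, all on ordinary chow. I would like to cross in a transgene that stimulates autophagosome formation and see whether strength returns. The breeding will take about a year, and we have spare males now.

Before committing that year, establish that turnover is reduced. Low LC3-II can reflect slow formation or fast clearance, and your cross assumes the former. Blocking clearance with colchicine separates them.

Start with fed wild types. Inject 0.4 mg/kg or vehicle intraperitoneally at 0 and 24 hours, and collect tibialis anterior at 48 hours. LC3-II usually rises without fasting, but laboratories differ, so everything depends on seeing that rise in your colony.

If it appears, size the groups from the pilot's variance and run both genotypes fed. Blot them together and normalize to a loading control. Each genotype's flux is mean LC3-II with colchicine minus mean LC3-II with vehicle. Test the genotype-by-colchicine interaction.

If it fails to appear, report basal flux as unresolved and hold the dose, since 0.6 mg/kg can kill. Add matching groups fasted during treatment, as you also would to study induced flux. Fasting needs explicit approval, close monitoring and the shortest duration that gives accumulation.

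Reduced flux, corroborated by electron microscopy, would justify the cross. A deficit found under fasting supports only a claim about induced autophagy.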